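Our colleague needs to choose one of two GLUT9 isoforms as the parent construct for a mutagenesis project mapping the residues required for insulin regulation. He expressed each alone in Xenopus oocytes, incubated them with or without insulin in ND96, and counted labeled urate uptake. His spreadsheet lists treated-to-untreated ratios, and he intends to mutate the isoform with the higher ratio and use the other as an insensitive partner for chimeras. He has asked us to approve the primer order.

Repeat the comparison in K⁺-free isotonic medium before ordering anything. Insulin is acting through the oocyte's native receptor, and the 2 mM K⁺ in ND96 is enough to conceal a severalfold effect and invert the order of isoforms. The supposedly insensitive partner could have the larger fold response, which would undermine the whole chimera design.

1. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. High-K⁺ medium is no substitute, as responses stay small there.
2. Express the constructs in ND96, then rinse into the new medium for both treatment and uptake. Begin with 30 minutes of insulin, titrated from 50 nM to 1 μM, and 60 minutes of uptake at 25°C. Check that stimulated uptake remains linear.
3. Run ND96 in parallel, with separate untreated and water-injected oocytes for each buffer.
4. Confirm that insulin increases phospho-Akt. Add a group with 50 μM LY294002, which should remove nearly all stimulation, and an inhibitor-only group, since basal uptake also drops.
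5. Include OAT10 as a responder and URAT1 as a nonresponder, each preloaded with its counter-anion.
6. Subtract background to obtain basal uptake B and stimulated uptake S. Tabulate S/B and S − B by buffer.

Choose the constructs from both measures. Withdrawing K⁺ can lift one isoform's baseline much more than the other's, giving it a smaller ratio even when insulin adds about as much transport. If both gain similar amounts, neither is an insensitive partner.

The result will support mapping in this assay, but it will not show which isoform responds more in the kidney. Enhanced signaling is the likely explanation for the buffer effect, although voltage and direct K⁺ effects on the transporter have not been excluded. Comparing phospho-Akt and membrane potential between buffers would help him distinguish these.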